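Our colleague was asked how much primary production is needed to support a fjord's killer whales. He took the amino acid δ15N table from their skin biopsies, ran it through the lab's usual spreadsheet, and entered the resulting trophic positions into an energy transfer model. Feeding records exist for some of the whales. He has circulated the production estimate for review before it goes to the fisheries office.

Recalculate the inputs from proline and phenylalanine, using TP = 1 + (Pro − Phe − 3.1)/4.5. The customary glutamic acid equation puts killer whales roughly two levels too low, understating required production about a hundredfold at 10% transfer efficiency.

Before rerunning the model, confirm that the new values match the recorded diets, because proline has an uneven record and sometimes misorders species. Carry its uncertainty forward, and confine comparisons to skin from this population. If the model needs finer feeding groups, cluster the amino acid profiles instead of relying on threonine.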